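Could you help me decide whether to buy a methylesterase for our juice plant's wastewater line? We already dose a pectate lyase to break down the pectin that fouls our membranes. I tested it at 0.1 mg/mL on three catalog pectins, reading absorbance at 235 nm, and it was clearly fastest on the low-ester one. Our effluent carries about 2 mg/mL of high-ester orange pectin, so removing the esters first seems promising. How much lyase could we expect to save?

Rates on catalog pectins reflect chain length and assay concentration as well as ester content. Your low-ester product may simply have shorter chains, which an esterase would not give you. Even a real ester effect often lies mostly in Km, so an advantage at 0.1 mg/mL can disappear or reverse at 2 mg/mL. I would estimate the saving as follows.

1. Run your three products and the effluent pectin on a size-exclusion column against pullulan standards. Determine their methylation from galacturonic acid content and the methanol released by saponification.

2. Find pectins near 0, 55 and 80% methylation whose size profiles resemble each other and, ideally, the effluent's. You may need to screen more products.

3. Measure initial rates from 0.01 to 2 mg/mL at the line's pH, temperature and calcium level, and fit v = Vmax·S/(Km + S). Rates that fall at the top of the range may indicate calcium-induced thickening.

4. Compare rates at 2 mg/mL. The fraction of lyase saved is roughly 1 − v(high ester)/v(low ester).

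If that saving would cover the esterase's cost, confirm it on real effluent before ordering.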